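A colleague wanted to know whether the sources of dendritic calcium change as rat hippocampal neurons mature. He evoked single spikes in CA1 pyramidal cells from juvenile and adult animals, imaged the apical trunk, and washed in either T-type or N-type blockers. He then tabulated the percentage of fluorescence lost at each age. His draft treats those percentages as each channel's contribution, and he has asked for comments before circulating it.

A spike-evoked calcium signal depends both on the channels available and on the voltage waveform that opens them, and a blocker can alter both. In the proximal apical dendrites of mouse layer-5 cells, ML218 with NNC 55-0396 lowers the spike, probably exaggerating T-type entry. N-type block there prolongs the spike through lost BK potassium current, enough to increase calcium. Evidence from other laboratories is mixed, so he must find out what happens in CA1 at each age.

The essential addition is voltage imaging on the same stretch of trunk, with identical drug delivery. He should compare spike heights, align the peaks, and judge the drug-minus-control trace against prestimulus noise.

Wherever calcium rises or the spike broadens within 0.5 ms of its peak, he should block BK with 1 μM iberiotoxin and repeat the test. Then 1 − (signal with both)/(signal with iberiotoxin) estimates the contribution during a broadened spike. A lowered spike leaves the contribution unresolved and calls for a chemically unrelated blocker.

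Meanwhile, his table should list drug-sensitive fractions, acknowledge possible spike changes, and rank no subtypes.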